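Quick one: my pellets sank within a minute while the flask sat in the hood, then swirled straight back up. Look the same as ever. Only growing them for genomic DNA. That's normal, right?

Yes, that's normal. Pellets are denser than the medium and large enough to settle quickly once the shaking stops. If they swirl back up and look as they always do, carry on.

For genomic DNA, harvest while they are still growing and pale, since old cultures tend to give more pigment, polysaccharide and degraded DNA. The settling is handy here, as you can pour off most of the medium first. Collect the pellets on Miracloth or filter paper, rinse with sterile water and press them between paper towels until nearly dry, because trapped water turns to ice and makes grinding harder.

Freeze them in liquid nitrogen and grind to a fine powder, then add lysis buffer before it thaws. About 50 to 100 mg of blotted mycelium is plenty for one miniprep, and overloading usually makes the DNA dirtier. Keep a spare portion at minus 80 °C so that a failed prep doesn't cost you another culture.

A plant or fungal column kit is fine for PCR and short-read sequencing, and bead beating can replace the grinding. For long reads, use a CTAB extraction with RNase A, gentle inversion and wide-bore tips.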